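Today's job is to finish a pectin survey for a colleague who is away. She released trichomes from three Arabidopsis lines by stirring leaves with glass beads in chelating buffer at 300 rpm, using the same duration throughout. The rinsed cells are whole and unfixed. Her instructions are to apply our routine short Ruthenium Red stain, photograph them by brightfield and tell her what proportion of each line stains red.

Do I need extra incubation time? I would with Toluidine Blue O, because gently stirred trichomes mostly stay faint for the first few minutes in that dye and need about an hour, probably because they are intact. But she has specified Ruthenium Red, and its staining is not visibly affected by whether trichomes were stirred or vortexed. I therefore have no reason to alter her protocol. I will give all three lines the routine stain, take the photographs under identical settings, and divide the red trichomes by all those examined.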